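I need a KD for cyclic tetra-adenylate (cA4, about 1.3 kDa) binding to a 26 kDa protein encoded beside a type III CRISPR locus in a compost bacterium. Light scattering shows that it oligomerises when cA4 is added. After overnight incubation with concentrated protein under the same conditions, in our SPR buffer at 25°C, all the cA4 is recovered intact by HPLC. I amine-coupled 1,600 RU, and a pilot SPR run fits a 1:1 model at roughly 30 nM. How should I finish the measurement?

Keep your surface and run ordinary kinetics with native cA4.

A crowded chip can understate affinity when neighbouring protomers assemble into an enzyme that cuts the ligand, because escaping products look like dissociation. That requires cleavage. Your cA4 survives overnight under conditions where the protein assembles, so loss of signal can be read as the release of intact ligand. You have no need for a non-cleavable analogue or a density series to remove turnover.

1. Calculate the expected maximum response as immobilised RU × ligand mass/protein mass. Here, 1,600 × 1.3/26 gives 80 RU for one site per protomer. Expect less if sites are shared or coupling has inactivated some protein.
2. Use an activated and blocked flow cell as the reference. Dilute cA4 in running buffer to minimise refractive index jumps, and let the baseline settle at 25°C.
3. Run single-cycle kinetics with five threefold steps, at about 3.7, 11, 33, 100 and 300 nM, to bracket your pilot value. Start with 120 s injections and a final 600 s dissociation, extending it if the decay is too small to fit.
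4. Run matching cycles of buffer alone. Subtract both the reference response and these blanks to remove bulk effects and drift.
5. Fit the 1:1 model and calculate KD = koff/kon. Inspect the residuals and compare the fitted maximum response with your estimate. If the injections reach equilibrium, check that a steady-state fit agrees.
6. Make the routine check for mass transport by repeating at a different flow rate. The fitted rates should stay the same.
7. Repeat with fresh dilutions, preferably including an independently prepared surface.

If those checks pass, report the fitted KD and its spread, along with both rate constants, the buffer, the temperature and the immobilisation level.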